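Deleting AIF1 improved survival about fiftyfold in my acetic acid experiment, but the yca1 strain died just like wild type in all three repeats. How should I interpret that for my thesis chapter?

The straightforward reading is that, under your conditions, acetic acid death depends substantially on Aif1 and does not require Yca1. That is a coherent result. Aif1 is a mitochondrial protein that moves to the nucleus during cell death, and acetic acid can kill without Yca1. Deleting YCA1 can also protect, but strain background, growth phase, pH and dose all affect the outcome, so three consistent repeats deserve reporting as they stand.

Keep the claim to what you measured. Yca1 could still participate while another route compensates for its loss, and colony counts alone do not establish apoptosis. Give absolute survival too, because a rise from 1% to 50% accounts for much of the killing, whereas 0.01% to 0.5% means nearly all cells still die without Aif1. Plot each biological replicate, analyse log-transformed survival, and report the confidence interval for yca1 relative to wild type to show how large an effect you could have missed.

The most valuable addition is to restore AIF1 on a low-copy plasmid and show that sensitivity returns, or failing that, to test an independent deletion. Confirm both deletions by PCR if you have not already, and check growth on glycerol, since petites can differ markedly in acetic acid resistance. Also make sure the cultures were at the same growth phase, as stationary cells are much tougher. If time allows, the double mutant would test whether Yca1 contributes to the remaining death.

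Before calling Yca1 dispensable or the death caspase-independent, run a short dose series. Acetic acid changes how it kills with dose, so a high dose might hide protection by one deletion while another still works. To check, compare the strains at your current dose, the lowest that gives full killing and a milder one.

For the chapter, you could write: "At the acetic acid concentration tested, deletion of AIF1 increased survival approximately fiftyfold, indicating that Aif1 promotes death under these conditions, whereas deletion of YCA1 gave no detectable protection."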